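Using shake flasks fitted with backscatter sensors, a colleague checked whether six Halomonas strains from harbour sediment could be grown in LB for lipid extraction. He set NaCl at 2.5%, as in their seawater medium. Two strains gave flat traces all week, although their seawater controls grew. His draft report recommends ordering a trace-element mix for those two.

Holding NaCl constant and blaming absent minerals is the customary approach, but it assumes that salt requirements stay fixed across media. Halomonas often needs more in LB, whichever instrument follows growth. He should rerun the flasks in unsupplemented LB at 8% total NaCl (80 g/L), which usually recovers such strains, with 2% as the fallback. He should keep the seawater controls, give frozen inocula a fortnight, and verify any recovery in a second flask of identical medium. Trace elements can wait, and they count as necessary only if adding them restores growth.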